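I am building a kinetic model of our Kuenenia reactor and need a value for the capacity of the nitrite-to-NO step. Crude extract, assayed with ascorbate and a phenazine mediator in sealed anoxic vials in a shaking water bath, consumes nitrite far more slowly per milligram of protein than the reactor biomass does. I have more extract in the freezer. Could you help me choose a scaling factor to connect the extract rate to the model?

Rates from this assay can be lower in shaken vials than in still ones, despite the expected gain in NO removal. Your factor could therefore build a handling loss into the model. The effect is poorly characterized and its size is unknown, so remeasure first.

Dilute the extract to 20–40 µg/mL, incubate 0.3 mL per 20 mL vial without agitation, and fit the linear nitrite decline over two to four hours. Run shaken partners, with blanks for both, and use the static rate unless shaking wins. Even then, artificial donors cannot establish capacity inside cells.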